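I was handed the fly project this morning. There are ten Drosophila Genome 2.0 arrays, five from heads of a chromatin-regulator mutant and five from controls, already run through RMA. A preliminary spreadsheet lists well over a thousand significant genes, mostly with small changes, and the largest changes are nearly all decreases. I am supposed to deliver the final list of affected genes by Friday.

Those one-sided large changes bother me. RMA can leave brightness-dependent bias in just this circumstance, and it could explain most of the small hits. First I'll plot mutant minus control against mean log2 signal and color the significant genes. If they follow a bend in the whole cloud, I can't trust the spreadsheet.

Could I just demand twofold changes? That would hide many artifacts, but their p-values would still flatter the FDR. Could I smooth through everything? I might subtract real repression.

So, if it bends, I need genes that hold their position on all ten chips. With controls gone and N rows left, I'll rank each chip, shed the (N − 5000)/4 rows with the worst rank variance, and do that four times altogether. Fresh ranks each time matter because plunging genes push others upward.

My baseline r will be each gene's mean, trimmed by a quarter at either end. Per chip, I'll fit x − r against (x + r)/2 on those 5,000 genes, using lowess at span 0.25, and subtract the curve everywhere.

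I want flat plots and tighter replicates before I retest and compare lists.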